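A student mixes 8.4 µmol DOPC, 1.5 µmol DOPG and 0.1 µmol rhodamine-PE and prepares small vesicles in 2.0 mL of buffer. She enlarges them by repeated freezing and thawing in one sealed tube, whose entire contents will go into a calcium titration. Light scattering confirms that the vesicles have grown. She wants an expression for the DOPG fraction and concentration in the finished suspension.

A hasty calculation from the recipe would get the DOPG fraction wrong if enlargement removed some lipids more than others. A mass balance shows whether that is possible here.

Let nᵢ be the starting amount of lipid i and Rᵢ the fraction recovered. The final amount is Rᵢnᵢ, so the final mole fraction is fᵢ = Rᵢnᵢ/Σ(Rⱼnⱼ). When all recoveries are equal, they cancel.

They do not cancel for vesicles fused in fluorinated-oil droplets and then released, where recovery of DOPC and dye is around a third of that of DOPG. Reaching a target fraction tᵢ then calls for an input proportional to tᵢ/Rᵢ.

This student's vesicles grew in one sealed tube of buffer, and she uses all of it. There is no oil phase or discarded fraction to carry lipid away, so every R is effectively 1 and fᵢ = nᵢ/Σnⱼ.

The ordinary calculation therefore holds. DOPG makes up 1.5/10.0, or 15 mol%, and its concentration is 1.5 µmol in 2.0 mL, or 0.75 mM. She can proceed with those values.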